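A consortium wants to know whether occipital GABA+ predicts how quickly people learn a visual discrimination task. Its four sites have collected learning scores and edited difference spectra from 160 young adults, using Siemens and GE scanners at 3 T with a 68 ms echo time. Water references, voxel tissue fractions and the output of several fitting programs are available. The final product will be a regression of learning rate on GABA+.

The regression depends on what its predictor contains. Near 3 ppm, write each spectrum as

data = G + M + A + noise,

where G is GABA, M is a roughly equal macromolecule signal, and A is a feature of uncertain origin at 3.2 ppm. The target is G + M. The software divides the same data as

data = fitted components + baseline + residual.

With only metabolites in the basis, M and A must still go somewhere. A constrained GABA shape on a flat baseline leaves A mostly in the residual. A pliable baseline can remove part of the target. A freely broadening shape gives approximately G + M + kA, where k is the share of A captured. Capturing A shrinks the residual, so choosing the closest fit can reward contamination. If A varies independently of learning, that contamination dilutes the slope.

The procedure follows from this.

1. Find where A went. Plot mean data, components, baseline and residual together for each vendor. Prefer models with no component reaching across 3.2 ppm and no baseline hump at 3.0 ppm, even when they leave obvious peaks. This is the central decision.

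2. Give M its own term, a two-proton Gaussian at 3.0 ppm with a 14 Hz full width at half maximum, and sum it with GABA. Hold the baseline stiff and replot, since this term can capture A too.

3. Use the fact that G rises with grey matter fraction, a relationship that unrelated signal should weaken. Take water-referenced values without tissue correction, and scale each model's values at each site by (global median)/(their own median). Rank-correlate them with grey matter fraction, omitting bivariate outliers.

4. Bootstrap participants to compare the correlations, and set aside clearly weaker models. If tissue fractions span little range, rely on step 1. Fix the model before examining learning scores.

The broadening account is inferred from fit shapes, and tissue tracking does not prove accuracy, so check both in these data.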